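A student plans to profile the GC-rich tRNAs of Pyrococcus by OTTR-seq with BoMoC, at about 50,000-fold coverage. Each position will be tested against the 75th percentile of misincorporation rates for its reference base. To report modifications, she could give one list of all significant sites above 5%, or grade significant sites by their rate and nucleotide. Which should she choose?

The single list treats standing out from a population as proof of being different in kind. But ordinary members vary, and a large population supplies many outliers. In crystallographic drug screens, for example, protein loops that shift between crystals can generate more apparent binding events than real compounds do.

Here the variable background belongs chiefly to G and C. Apparently unmodified positions often exceed 5%, and deep coverage makes the noisier ones significant despite the base-specific test. One list would overstate how extensively these tRNAs are modified.

She should grade the sites, letting the reference base set the cutoff. High confidence requires adjusted p < 0.05 and a rate over 10% for G or C, or over 5% for A or U. Significant sites below those values remain moderate-confidence candidates, since some will be partial or weakly detected modifications.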